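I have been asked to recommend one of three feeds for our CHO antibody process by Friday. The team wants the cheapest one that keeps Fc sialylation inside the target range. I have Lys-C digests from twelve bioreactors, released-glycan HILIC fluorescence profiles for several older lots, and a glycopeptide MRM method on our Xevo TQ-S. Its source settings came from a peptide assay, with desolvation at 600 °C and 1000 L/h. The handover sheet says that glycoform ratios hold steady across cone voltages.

A quick run could understate sialylation and make me reject a perfectly good feed. Glycopeptides that shed sialic acid in the source get counted as smaller glycoforms. Steady ratios across cone voltages don't reassure me, because on this instrument the damage can come from spraying and drying, which would be the same at every cone setting. Here is my order of work.

1. I'll use the m/z 138 oxonium product ion for sensitivity.

2. I need to see the loss directly. At a sialylated parent's retention time, I'll integrate its area P and the area D of the form with one fewer sialic acid, giving F = D/(D + P). The native smaller form must elute separately, or I'll need a pure standard.

3. I'll begin near 3 kV capillary, 350–450 °C, 400 L/h desolvation gas, 40–50 V cone and 50–60 V offset, which suits about 0.15 mL/min.

4. Most of my effort goes into varying temperature, gas flow and capillary voltage together, in a factorial design with replicated center points. I expect heat and gas to matter most. I'll model F and parent signal, then take the lowest F that leaves enough signal. If our LC flow demands more gas, I'll remeasure F at each increase.

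5. I'll screen cone and offset too, setting them for sensitivity if F ignores them.

6. With the source fixed, I'll use some older lots to calculate each glycoform's k, its HILIC fraction divided by its MRM fraction. From peak areas A, I'll report kA/Σ(kA).

7. I'll validate on the remaining lots, watching for low sialylated values.

The support for this is limited to one instrument model and one backbone, so only my own F will tell me how large our problem is. After that I can run the twelve digests and pick a feed.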